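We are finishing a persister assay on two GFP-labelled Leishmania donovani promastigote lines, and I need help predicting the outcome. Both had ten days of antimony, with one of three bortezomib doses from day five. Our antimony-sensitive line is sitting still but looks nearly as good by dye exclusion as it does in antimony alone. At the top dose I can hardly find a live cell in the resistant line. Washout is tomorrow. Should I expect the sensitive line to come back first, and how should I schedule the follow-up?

A quiescent promastigote can exclude dye and remain green without being able to divide again, even after a reversible inhibitor is removed. Most of your sensitive cultures may therefore stay dormant-looking, while a few overlooked cells restore the resistant ones.

Tomorrow, take absolute live counts and wash every culture, including the apparently empty ones and the antimony-only controls. Keep independently treated flasks separate. Look weekly for motile, multiplying parasites, and passage each positive to confirm it. At three weeks, calculate the fraction of flasks regrown for each line and dose, with a binomial interval. That is your measure of recovery, provided the controls regrow.

For now, expect roughly a quarter or fewer of the cultures to return in a sensitive line that stays arrested, and about nine in ten in a resistant line that resumes growth under antimony. The evidence for those guesses is slight, and they do not extend to other drugs or amastigotes, so let your flasks correct them. Keep negatives beyond five weeks and report the last day you checked.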